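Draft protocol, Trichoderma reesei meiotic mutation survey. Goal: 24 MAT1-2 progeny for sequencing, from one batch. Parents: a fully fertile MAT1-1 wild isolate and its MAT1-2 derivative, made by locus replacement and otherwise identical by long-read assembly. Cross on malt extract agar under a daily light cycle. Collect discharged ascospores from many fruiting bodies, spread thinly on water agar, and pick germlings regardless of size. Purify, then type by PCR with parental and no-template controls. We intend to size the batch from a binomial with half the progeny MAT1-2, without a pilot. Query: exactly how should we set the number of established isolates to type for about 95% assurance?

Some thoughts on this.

Is one half the right probability? Mating type is a single locus, so meiosis should give equal numbers. What I need to check is whether that ratio survives into established cultures.

Could chromosome differences distort it? Parents with different arrangements can give aneuploid or dead ascospores. But these assemblies match outside the replaced locus, so I dismiss that. Could repeat-induced point mutation favor one type? It attacks duplicated sequence, and a clean replacement adds no second copy of the locus. Could the cross fail? The wild parent is fully fertile, and malt extract agar with a light cycle suits this species.

Does the picking introduce bias? Taking germlings regardless of size protects slow starters. Purification and controlled PCR deal with mixed cultures and false calls.

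Are the picks independent? Each ascus holds sixteen spores, so some spores are copies of the same meiotic product. That would matter if only a few asci were sampled. Here the spores come from many fruiting bodies, so repeats should be rare. I see no reason for a pilot.

What number follows? I want the smallest n for which a binomial with probability one half gives at least 24 successes 95% of the time. Typing 48 succeeds only a little more than half the time. With 59, the chance is about 94.1%, just short. With 60, the mean is 30 and the standard deviation is about 3.9. The chance of 23 or fewer is then about 4.6%.

I am confident the plan is sound as written. Type 60 established, purified isolates, counting those with a clear PCR call, for about 95.4% assurance.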